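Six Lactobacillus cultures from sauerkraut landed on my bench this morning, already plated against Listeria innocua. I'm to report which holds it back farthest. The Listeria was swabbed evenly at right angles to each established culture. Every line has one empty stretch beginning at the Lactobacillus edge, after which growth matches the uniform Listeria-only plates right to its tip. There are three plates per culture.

Can I simply measure the gaps? That would shortchange a culture if Listeria grew close to it and then weakened or disappeared farther away. Here, though, each clearing begins at the producer and everything beyond matches the control, so the gap captures all the inhibition there is to see.

I'll measure from the Lactobacillus edge to the first Listeria growth, average the three plates, and report the cultures in order with their ranges. The standard reading answers the question for these conditions, and I can finish it today.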